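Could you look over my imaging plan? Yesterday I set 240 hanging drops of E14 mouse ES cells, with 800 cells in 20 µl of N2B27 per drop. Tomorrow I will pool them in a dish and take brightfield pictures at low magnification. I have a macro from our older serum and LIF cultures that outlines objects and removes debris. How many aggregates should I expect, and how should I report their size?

The usual plan would be to expect 240 similar aggregates and filter out anything much smaller, but that would probably discard much of your real sample. Your older cultures made one aggregate per drop. In N2B27, drops of 800 cells tend to make several of varying size, so the total could be severalfold higher. This has only been described qualitatively, and your own drops must supply the numbers.

1. Most importantly, photograph about ten drops tomorrow while they are still hanging. Count every aggregate and call the mean per drop k. Pooling destroys this information.

2. Predict the yield as 240 × k × the fraction recovered. Purely as arithmetic, a k of three with 80% recovery would give 576.

3. Revise your size expectation. The average starting cell number is at most 800/k, and equal spheres would have k^(-1/3) times the diameter of a single aggregate, or about 69% for three. Yours will vary around such a figure.

4. Reset the macro from the new photographs. Pick a magnification that resolves the smallest aggregates, take enough fields to cover the expected population, and put the debris limit below the smallest true aggregate. The old limit could make the culture look larger and more even than it is.

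5. Pool, image without delay and compare the total with your prediction. If it is much lower, look for material left on the lids, fused aggregates or objects the macro rejected. A total near 240 is no reassurance when k is well above one.

6. Report the individual drop counts and a histogram of all diameters, stating your cutoff.

Should you need matched sizes next time, seed counted cells into non-adherent, round-bottomed 96-well plates, where they do coalesce in N2B27. Check for one per well at 48 hours and keep them separate afterwards.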